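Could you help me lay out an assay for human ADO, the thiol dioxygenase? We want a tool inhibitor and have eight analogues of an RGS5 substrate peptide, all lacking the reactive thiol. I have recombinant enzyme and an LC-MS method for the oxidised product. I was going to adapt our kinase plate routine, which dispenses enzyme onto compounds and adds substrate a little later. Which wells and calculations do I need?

Settle the order of addition before adopting that routine. In the related plant enzyme PCO4, prior contact with unreactive substrate mimics can boost activity several-fold, so an inhibitor may appear to stimulate. A matched vehicle well never receives that boost and cannot correct for it. The evidence comes from one purified enzyme, so test ADO with a few analogues as follows.

1. Make a double-strength enzyme mix with Fe(II) and ascorbate, and a double-strength substrate mix with TCEP.
2. For the main condition, put the analogue in the substrate mix. ADO will then encounter both peptides at the same moment.
3. For the comparison, put it in the enzyme mix. Include vehicle and an unrelated peptide in both layouts.
4. Keep the mixes apart for six minutes at 25 °C, then combine equal volumes. Start with final concentrations of 0.1 µM enzyme, 20 µM substrate, 200 µM analogue, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP, at pH 8. These suit PCO4 and may need adjusting for ADO.
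5. Quench aliquots in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Pick each condition's linear range individually, since faster wells exhaust substrate earlier.
6. Within each layout, compute R = analogue rate / vehicle rate.
7. Judge any increase against the unrelated peptide. Compare absolute rates with freshly diluted ADO too, since a peptide might simply preserve activity during the wait.

If both layouts give the same R, your routine is reasonable. A lower R after preincubation points to slow inhibition. A higher one points to priming, in which case screen all eight by simultaneous addition. Accept those whose R is below one by more than control scatter, and confirm them by dose-response without changing the order. An R near one leaves binding possible, because simultaneous addition does not always abolish enhancement.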